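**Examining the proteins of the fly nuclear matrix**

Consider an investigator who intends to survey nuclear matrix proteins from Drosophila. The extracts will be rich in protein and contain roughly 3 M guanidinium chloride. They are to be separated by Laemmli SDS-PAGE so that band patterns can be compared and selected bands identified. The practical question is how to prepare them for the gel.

Convention calls for cleanup, since guanidinium precipitates dodecyl sulfate. For this purpose, that effort can be saved: an aggregate forms, but sufficient protein enters the gel.

Uneven salt can distort lanes, so samples are first equalized at 3 M. A volume V at molarity C receives V(3 − C)/5 of 8 M stock if weaker, or V(C/3 − 1) of water if stronger, with loads corrected for dilution. Each 100 μl is boiled with 25 μl of 5× Laemmli buffer and loaded. The gel runs at 80 V until the aggregate has formed and the dye has entered the stacking gel. The power is switched off, the wells are flushed, and the gel compartment is refilled with fresh buffer before the run resumes.

Is success assured? For abundant fly matrix extracts, the procedure gives usable profiles and reproducible identifications. It does not guarantee full recovery, and it has not been shown superior to cleanup. Check recovery for other materials or quantitative work, and load directly for a qualitative survey such as this.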